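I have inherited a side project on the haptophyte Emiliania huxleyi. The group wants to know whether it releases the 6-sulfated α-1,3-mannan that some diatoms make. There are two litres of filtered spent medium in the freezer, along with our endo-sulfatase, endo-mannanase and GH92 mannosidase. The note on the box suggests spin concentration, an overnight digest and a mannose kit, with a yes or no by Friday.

A "no" from that route would mean nothing. Spin filters retain other polymers too, and active enzymes can fail completely on crude diatom exudate. That evidence is thin and the inhibitor unknown, so I will test for interference in this alga myself.

First comes anion exchange. Since the organism is new, I will collect NaCl steps from 0.5 to 5 M, find mannose-rich fractions by acid hydrolysis, and desalt them. The diatom mannan elutes near 2 M.

I will digest with each enzyme at 0.01–0.1 mg/mL in 10 mM MOPS, pH 7.5, with 0.5 M NaCl and sea salts, and subtract a heat-inactivated control. The product is mostly mannose-6-sulfate, so the kit is useful only if I add an exo-acting mannose-6-sulfate sulfatase. Otherwise I need the PAHBAH reducing-sugar assay.

If nothing appears, I will spike pure mannan into both the fraction and buffer. Matching gains allow "not detected", though other mannan structures remain possible. A smaller gain in the fraction means "inconclusive" and more purification.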